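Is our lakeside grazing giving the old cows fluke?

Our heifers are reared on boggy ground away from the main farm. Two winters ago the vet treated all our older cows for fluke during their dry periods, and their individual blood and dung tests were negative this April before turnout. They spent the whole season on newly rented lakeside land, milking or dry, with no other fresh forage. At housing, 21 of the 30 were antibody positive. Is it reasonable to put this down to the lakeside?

Yes, it is. The time to doubt that reading is when cows were exposed as heifers and never effectively treated. A handful of flukes can then linger and apparently keep plenty of cows antibody positive for years, whatever field they happen to be standing in.

Your April results settle that question. These same cows had been treated and went out with negative blood and dung tests, so antibodies left over from the bog do not explain the change. They became positive during a season when the lakeside was their only source of fresh forage. Antibodies develop about two to four weeks after infection, which fits your timing.

You can move straight to control. Have your vet choose a product and treatment date that allow for immature flukes and the restrictions on dairy use. If you rent the land again, fence off the shoreline and wet hollows, provide trough water, and avoid the wettest parts in late summer and autumn. Regular bulk tank antibody tests will help you follow the longer-term trend.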